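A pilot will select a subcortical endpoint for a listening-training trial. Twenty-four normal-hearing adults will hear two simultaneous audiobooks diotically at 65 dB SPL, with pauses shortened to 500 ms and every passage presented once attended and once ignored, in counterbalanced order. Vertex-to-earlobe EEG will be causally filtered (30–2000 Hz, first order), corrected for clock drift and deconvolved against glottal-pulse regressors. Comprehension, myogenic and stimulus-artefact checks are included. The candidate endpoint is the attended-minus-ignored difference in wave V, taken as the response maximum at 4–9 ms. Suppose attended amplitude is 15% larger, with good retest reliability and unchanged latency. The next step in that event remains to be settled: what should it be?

A reliable 15% difference would make wave V an attractive endpoint, provided that the difference arises in the brainstem. Acoustic imbalance is an unlikely source, because every passage serves in both roles and order is counterbalanced. Muscle activity and stimulus pickup have their own checks, and pickup should not depend on which story is followed. Clock drift is corrected and would blur both conditions alike.

Cortical contamination is harder to dismiss. A peak at 4–9 ms seems too early for cortex, and causal filtering prevents later activity from being spread backwards by the filter. However, glottal pulses occur in runs that follow syllables and voicing onsets. Cortex responds strongly to those features, and more strongly when they are attended. Deconvolution accounts for the pulses' own autocorrelation, but responses to correlated features missing from the model can still appear at early or even negative lags. A first-order 30 Hz high-pass attenuates this large, slow activity only gently, and shortening pauses does not remove syllabic structure.

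The scoring rule makes that leakage consequential. A maximum within a window includes whatever the peak is sitting on, so a broad offset of just 15% of a small wave V would produce the entire effect. It would leave latency essentially unchanged and could repeat well across visits. Neither reassuring observation therefore separates a larger brainstem response from a raised baseline, and a training trial could end up reporting cortical change as subcortical plasticity.

The next step should be to reanalyse the existing recordings before adopting the endpoint. The attended-minus-ignored waveform should be inspected from negative lags through the middle latencies, and wave V rescored from peak to following trough after a steeper causal high-pass near 150 Hz. True gain should leave a sharp difference shaped like wave V, of similar proportional size, whereas an offset should largely vanish. Leakage is unproven but seems more likely than not, so the endpoint should be adopted only if the difference survives.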